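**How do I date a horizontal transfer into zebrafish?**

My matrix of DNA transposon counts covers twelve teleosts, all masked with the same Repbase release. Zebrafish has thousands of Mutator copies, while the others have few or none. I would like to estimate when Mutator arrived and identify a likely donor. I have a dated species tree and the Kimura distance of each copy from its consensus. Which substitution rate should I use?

**Best answer**

Before choosing a rate, establish that these repeats are Mutator. Horizontal transfer can give that distribution, but so can a zebrafish repeat with the wrong library label. Repbase's zebrafish Mutator entries have lacked convincing transposases, and Kimura distances will yield an age whatever the repeat really is.

Pull out the consensuses behind your hits and compare their six-frame translations with independent, trusted transposases, covering diverse Mutator clades plus hAT and P. Add candidates to a curated catalytic domain alignment. What matters most is whether the DDE residues and their surrounding blocks fall into place. Accept families lacking a transposase only when shared ends and target site duplications link them to one that passes. Next, search all twelve assemblies by tBLASTn with one query per clade, and vet those matches too.

Only validated families belong in your Mutator dating analysis. Keep unalignable sequences out of the donor tree, because their placement would be meaningless. If nothing survives, record "none confirmed" and footnote the raw counts. Mutator might still be there, but you would have no supported transfer to date.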